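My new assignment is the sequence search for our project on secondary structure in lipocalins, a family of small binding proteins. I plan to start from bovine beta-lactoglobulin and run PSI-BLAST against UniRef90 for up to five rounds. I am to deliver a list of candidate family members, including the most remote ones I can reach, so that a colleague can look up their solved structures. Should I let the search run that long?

I hesitate because later rounds can be poorer inputs for a predictor. Each round builds a profile, a table of amino acid scores by position, which drives the next search. SecNet, a network predicting eight secondary structure states, is close to two percentage points more accurate with its first two profiles combined than with the third alone. Not every lab sees the same pattern, so if I were training a network, I would start with raw scores from both early rounds and validate them against the usual sigmoid-scaled third round.

But what am I handing over? It is a list of sequences. No network will learn from my profiles, and my colleague will read secondary structure from experimental coordinates. The accuracy of a predictor never enters into it.

What I need is reach, and iteration provides that by letting relatives found in one round help detect fainter ones in the next. Stopping at two could leave out the very proteins I was asked for. I will run five rounds, or until convergence, and send the list.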